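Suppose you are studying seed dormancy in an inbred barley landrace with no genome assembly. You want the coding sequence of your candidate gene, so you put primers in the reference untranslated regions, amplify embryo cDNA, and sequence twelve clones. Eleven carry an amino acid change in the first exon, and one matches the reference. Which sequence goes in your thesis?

Most of you will choose the eleven. But remember that PCR came before that vote. Imagine two copies of the first exon, each spliced onto the rest of the gene. If one has a longer 5′ UTR, or a poorer primer site, its transcript may be plentiful in the embryo and scarce on your plate. Move the forward primer and the majority can flip. Picking more colonies will not remove that bias.

So build the check in from day one, for every accession. Use two non-overlapping forward primers in the 5′ UTR, one near the start codon and one farther up, in separate reactions with a shared 3′ UTR primer. Read about a dozen clones from each, and keep two tallies. Does your odd clone turn up again? Does it have its own UTR?

If it recurs, or the tallies conflict, sequence the genomic locus, going well upstream, assign each transcript to a copy or allele, and report all you confirm. We do not know how common such reversals are, which is why you check your own material.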